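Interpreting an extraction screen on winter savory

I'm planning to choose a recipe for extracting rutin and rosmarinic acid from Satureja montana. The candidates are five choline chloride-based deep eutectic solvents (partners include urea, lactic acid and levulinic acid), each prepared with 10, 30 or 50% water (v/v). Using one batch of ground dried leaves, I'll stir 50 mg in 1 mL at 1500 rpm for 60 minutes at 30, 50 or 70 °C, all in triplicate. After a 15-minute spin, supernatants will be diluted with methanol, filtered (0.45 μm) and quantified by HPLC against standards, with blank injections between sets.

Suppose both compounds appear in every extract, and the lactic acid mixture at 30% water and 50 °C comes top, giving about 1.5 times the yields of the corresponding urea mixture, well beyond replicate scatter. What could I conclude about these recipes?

Let's start with what we measure, which is how much of each compound is in solution and intact after an hour. The leaf batch, loading and workup are shared, so we have a direct comparison of recipes unless something distorts it by around a third.

Could stability contribute? Choline chloride with urea tends to be mildly alkaline, and both compounds carry catechol groups that oxidise more readily as pH rises. Lactic acid should protect them, while an hour at 50 °C in a weak acid is too mild for much rutin hydrolysis. Some of our advantage could therefore come from better preservation. That would change the explanation, but we would still choose the recipe that delivers more intact product.

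Could the measurement create the gap? These liquids differ in viscosity, which affects pipetting, and in acidity, which can affect peak shape. At 30% water, though, viscosity is far below that of the neat mixtures, and methanol dilution reduces the differences further before injection. We might expect errors of a few percent, whereas we would need to miss a third of the urea extract's signal. An interfering peak is also a poor explanation when two separately resolved compounds rise together. Any effect of viscosity on extraction itself is part of the performance we want to compare.

So we can conclude that choline chloride with lactic acid, at 30% water and 50 °C, gave the best recovery among the conditions tested and outperforms the matching urea recipe by about 50% for this batch. It is the sensible one to take forward, with any runner-up within scatter treated as a tie. The screen doesn't tell us that extraction is complete or why this mixture wins, but we need neither to make the choice.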